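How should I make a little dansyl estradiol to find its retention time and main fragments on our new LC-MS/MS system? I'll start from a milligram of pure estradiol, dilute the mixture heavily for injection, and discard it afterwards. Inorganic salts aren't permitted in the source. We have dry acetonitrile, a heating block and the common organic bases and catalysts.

Leaving out the customary buffer means choosing a substitute, and substitutes can cost yield in ways that depend on the reagent. DMAP works with an activated aryl fluoride, yet gives about 70% of carbonate's product with dansyl chloride and 40% with pyridine-3-sulfonyl chloride, possibly because it deprotonates the phenol less well. That hurts trace assays, for which quinuclidine in acetonitrile is preferred because it matches carbonate.

You may well get the lower yield, but retention time and fragment masses identify the molecule regardless of how much formed, and a milligram gives you an enormous surplus. Ordinary DMAP will do. Warm the estradiol with dansyl chloride in acetonitrile and enough DMAP to neutralize the HCl, at 60 °C for about 15 minutes. Dilute, inject, and record the retention time and product-ion spectrum.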